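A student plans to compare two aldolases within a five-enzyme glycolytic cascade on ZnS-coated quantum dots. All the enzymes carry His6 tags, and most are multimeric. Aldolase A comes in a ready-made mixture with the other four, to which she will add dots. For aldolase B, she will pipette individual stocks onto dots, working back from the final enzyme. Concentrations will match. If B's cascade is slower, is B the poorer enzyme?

The preparations differ in assembly history as well as composition. Components that are captured almost immediately, and then held, probably acquire different neighbours when introduced differently. B's clusters are built backwards and A's all at once, so an unfavourable arrangement could be misread as an inferior aldolase.

Reverse addition can yield less flux than premixing, and pathway order more. Because this has not held uniformly across laboratories, she should test it with both aldolases. Using individual stocks, she should load the dots in reaction order, mixing gently and pausing 10 minutes between additions. Preceding each enzyme with a fifth of the dots may do better still. After checking both methods against premixed and dot-free triplicates, with equal final incubations, she should compare A and B using the same assembly method.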